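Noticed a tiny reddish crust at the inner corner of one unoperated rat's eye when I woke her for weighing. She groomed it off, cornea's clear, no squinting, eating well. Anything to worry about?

No, that sounds like normal porphyrin, the red pigment secreted by the Harderian gland behind the eye. It looks like dried blood, and a little often collects during sleep and disappears with the first grooming. With a clear cornea, an open eye and a good appetite, she needs no treatment and can stay in the study.

Just note it with today's weight and have a look at the next routine weighing, ideally after she has groomed. I'd only ask the veterinary staff to see her if you notice any of these:

1. The staining becomes heavy, stays through her active period, or builds up on her nose and forepaws, which can indicate stress or illness.
2. The eye becomes squinted, cloudy, swollen or persistently wet, which warrants a same-day check.
3. She starts sneezing, loses weight or develops swelling under the jaw, especially if cage mates do too.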